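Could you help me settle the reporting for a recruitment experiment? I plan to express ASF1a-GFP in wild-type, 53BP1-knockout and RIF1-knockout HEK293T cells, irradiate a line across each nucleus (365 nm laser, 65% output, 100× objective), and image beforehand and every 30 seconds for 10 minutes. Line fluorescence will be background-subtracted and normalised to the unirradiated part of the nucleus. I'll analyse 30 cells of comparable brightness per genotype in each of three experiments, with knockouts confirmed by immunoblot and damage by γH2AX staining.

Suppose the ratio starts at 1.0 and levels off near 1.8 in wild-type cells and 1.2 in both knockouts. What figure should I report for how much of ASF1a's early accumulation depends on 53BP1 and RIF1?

Report that about 75% of ASF1a-GFP's early accumulation depends on 53BP1 and RIF1, meaning that either knockout reduces plateau enrichment by about three quarters within the first 10 minutes.

A ratio of 1.0 represents no enrichment, so accumulation is the excess above that baseline. This is 0.8 in wild-type cells and 0.2 in each knockout, giving (0.8 − 0.2)/0.8 = 75%. Comparing 1.2 directly with 1.8 would give 33%, which wrongly counts protein already present as recruited.

The laser may bleach some GFP along the line, but this would distort the plateau only if much of the bleached protein stayed there. ASF1a is largely soluble and should exchange across a narrow stripe within seconds, while your nuclear normalisation corrects for overall signal loss.

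Calculate the reduction for each knockout within each experiment, then report the mean and spread of the three experiments. The matching reductions fit 53BP1 and RIF1 acting in one pathway, with about 25% of the accumulation persisting when either is missing.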